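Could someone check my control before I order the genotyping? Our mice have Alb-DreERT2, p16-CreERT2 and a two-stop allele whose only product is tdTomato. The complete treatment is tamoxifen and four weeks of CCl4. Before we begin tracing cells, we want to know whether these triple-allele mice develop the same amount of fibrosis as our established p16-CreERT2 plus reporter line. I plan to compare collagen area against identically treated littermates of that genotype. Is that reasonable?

Best answer: Hastily switching to an Alb-DreERT2 plus reporter control would mix the p16 knock-in's effects into your result for no gain. That control takes priority when the broad driver leaves a whole lineage one leaky stop away from expressing diphtheria toxin receptor, so that repeated toxin can cause extra scarring. Your allele makes only tdTomato, and you give no toxin, so read-through cannot cause that injury. Keep your planned littermates, which match the knock-in and answer your question. Treat both groups identically and compare collagen area blind to genotype.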